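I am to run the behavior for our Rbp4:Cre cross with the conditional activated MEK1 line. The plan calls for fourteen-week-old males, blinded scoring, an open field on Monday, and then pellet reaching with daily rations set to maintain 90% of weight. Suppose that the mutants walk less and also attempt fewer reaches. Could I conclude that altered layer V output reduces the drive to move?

Both measures would rest on the same assumption, that one identifier picks out one population. Specificity only extends as far as anyone has looked, and whatever else gets picked out is added to the target's account. Microbiologists meet this when one marker gene makes a pathway look far commoner in seawater than its required partner does, probably because unrelated DNA fragments match it too.

What else does my identifier catch? Rbp4:Cre recombines in the liver, and active MEK1 leaves that organ enlarged. An unwell mouse might both walk and reach less, so my two measures could agree and still exaggerate the role of layer V. I can't say that the liver is responsible, only that I would have to report the inactivity as possibly systemic.

More urgently, even mild rationing can make these mutants sicken and die, so that has to go. I'll get liver-to-body weight ratios from a few mutants and littermates first. Everyone will fast for two hours before a single daily 5-minute session, extending toward four only if healthy mice reach too little. I'll check condition daily, require 20 reaches during shaping, and score successes per attempt, comparing attempts and exclusions separately.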